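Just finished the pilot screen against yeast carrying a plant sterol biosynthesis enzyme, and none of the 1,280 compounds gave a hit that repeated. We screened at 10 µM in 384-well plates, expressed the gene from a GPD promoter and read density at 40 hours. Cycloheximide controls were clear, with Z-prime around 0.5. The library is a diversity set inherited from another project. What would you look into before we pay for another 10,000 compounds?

I'd hold the order and test sensitivity first. My best bet is that GPD-driven overexpression, low exposure inside the cell and a late read are hiding moderate inhibitors. Cycloheximide only shows that you can detect complete growth arrest, although zero hits from 1,280 diverse compounds is also plausible with a good assay.

1. Confirm that growth depends on the plant enzyme. The yeast counterpart must be deleted or repressed, and the empty vector should fail to rescue. Several late ERG genes are nonessential, so those steps need conditions that make their loss matter.

2. Lower expression, because excess enzyme masks partial inhibition. Try ADH1 and CYC1 promoters on a CEN plasmid or integrated, and keep the weakest that gives reliable growth.

3. Read earlier, since inhibited cultures can catch up by 40 hours. Start near OD600 0.01, record growth curves and choose a time before the DMSO controls plateau.

4. Increase exposure, since stopping yeast growth can take hundreds of times the enzyme IC50. Use a pdr5 or pdr1 pdr3 deletion background and screen at 25 to 50 µM, keeping DMSO at or below 1%. Low pH can help weak acids enter but weaken other compounds, so check whether it matters for your library by running a subset at pH 3 and 6 with matched controls.

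5. Reduce noise. A Z-prime of 0.5 is marginal for partial inhibitors. Map your unrepeated hits by well position, and improve humidity or dispensing if they follow edges or rows.

6. Check the library. Ask about storage and freeze-thaw history, look for dried or precipitated wells, and run LC-MS on about 20 compounds.

The quickest deciding experiment is a dose response with a known inhibitor of your enzyme, read kinetically in the current and low-expression strains at both pH values. If it only registers earlier, at one pH or with less enzyme, you know what to change. Even a potent inhibitor may not inhibit yeast, so try a second chemical class if it fails. Without such an inhibitor, use a doxycycline-repressible promoter to see how readily knockdown slows growth.

Then rescreen the 1,280 alongside a matched strain carrying the yeast enzyme to identify selective hits. Buy more once the reference inhibitor or partial knockdown scores reliably, favoring agrochemical-like or yeast-bioactive compounds. If growth stays insensitive, test a focused set by GC-MS sterol profiling or an enzyme assay.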